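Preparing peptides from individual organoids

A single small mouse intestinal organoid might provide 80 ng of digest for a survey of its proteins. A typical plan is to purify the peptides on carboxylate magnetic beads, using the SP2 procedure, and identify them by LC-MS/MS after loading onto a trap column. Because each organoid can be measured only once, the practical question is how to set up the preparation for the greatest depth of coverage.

Test adding 0.01–0.1% mixed-length polyethylene glycol (PEG) before SP2. In nanogram Arabidopsis work with a trap, beads alone lose identifications, while this addition outperforms even unprocessed digest. Mouse material needs its own check.

Use a 2% aqueous blend of equal parts PEG 200, 400, 600, 3000, 4000 and 8000. Clean pooled 80 ng aliquots containing 0, 0.01 or 0.1% in 15 µL, and compare them with unprocessed aliquots, matching the vial additive. If identifications and signal rise without broader peaks, adopt the smallest dose that secures the entire gain.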